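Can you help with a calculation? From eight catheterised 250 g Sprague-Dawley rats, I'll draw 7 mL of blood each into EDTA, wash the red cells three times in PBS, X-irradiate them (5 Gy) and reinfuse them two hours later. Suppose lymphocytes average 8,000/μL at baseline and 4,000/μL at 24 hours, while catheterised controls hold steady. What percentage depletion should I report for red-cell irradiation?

The 7 mL draw is what stands out. A 250 g rat has roughly 16 mL of blood, so you would remove about 40 to 45% and withhold it for two hours. Without replacement, that is enough to cause haemorrhagic shock, and some animals may die.

Could the procedure itself still depress lymphocytes a day later? A small draw and reinfusion would probably have only a passing effect, but a haemorrhage this large drives a strong corticosterone response, with lymphocyte redistribution and apoptosis that could plausibly halve the count at 24 hours. Returning washed red cells does not undo that, and washing also discards the plasma and any white cells removed with the buffy coat. Damage to the red cells from careful washing is probably minor by comparison. Controls that are only catheterised experience none of this, so their steady counts cannot separate irradiation from blood loss.

The arithmetic is (8,000 − 4,000)/8,000, or a 50% fall, but that describes the whole procedure. You cannot report any percentage as due to red-cell irradiation from this design.

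Before starting, revise the protocol with your veterinarian to draw no more than about 10% of blood volume, roughly 1.5 mL, or use an isovolaemic exchange with compatible donor cells. Randomise rats to irradiated or sham-irradiated cells with identical bleeding, washing and reinfusion, and report the difference in lymphocyte change between those groups.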